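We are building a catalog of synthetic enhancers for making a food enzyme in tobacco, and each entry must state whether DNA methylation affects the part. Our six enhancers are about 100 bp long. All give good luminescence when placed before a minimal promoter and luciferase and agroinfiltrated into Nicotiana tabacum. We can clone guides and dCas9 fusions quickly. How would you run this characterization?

The natural first move is to target a methyltransferase to each enhancer and label the unchanged ones insensitive. However, the leaf may methylate incoming T-DNA itself. A sensitive part that is already saturated could then show no response and get the wrong label, so test removal as well.

Fuse dCas9 to the human TET1 catalytic domain. Try central and terminal guides individually, since editing seems to reach only nearby sites. On the same leaf, run targeting and scrambled guides with active TET1, dead TET1 and unfused dCas9. The last two expose binding artifacts. The bare minimal promoter and a known methylation-independent element should stay flat.

Divide the targeting/scrambled ratio for active TET1 by that for dead TET1, and test its logarithm against zero across plants. A quotient below one means methylation helps the enhancer, while one above one indicates repression.

Keep active and dead methyltransferases for parts that escape methylation. The evidence for host saturation is indirect and comes from N. benthamiana, so check your tobacco by bisulfite sequencing. List a part as insensitive only if its methylation changed and its output did not.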